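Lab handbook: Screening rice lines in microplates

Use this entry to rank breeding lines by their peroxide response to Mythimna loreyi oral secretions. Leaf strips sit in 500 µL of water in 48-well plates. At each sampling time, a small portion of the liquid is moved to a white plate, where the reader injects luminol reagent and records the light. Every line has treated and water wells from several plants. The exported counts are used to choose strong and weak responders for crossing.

**Dialyze the secretions with a 3.5 kDa membrane before they go into any well.** Untreated material suppresses luminol emission even at 1:500, so a good responder could be scored as a blank. The interference appears to come from small molecules, making heat, spinning and sterile filters poor remedies. Extra dilution sacrifices elicitor strength.

1. Feed late-instar larvae on rice for three days or more, then collect one pool for the screen so that all lines meet the same stimulus. Hold back a little for step 5.
2. Clear debris, for example at 14,000 × g for 10 minutes at 4°C. Write down the supernatant volume, V1, because the dose depends on it.
3. Dialyze without heating. Overnight in a large excess of cold water is a sensible default. Replace the water several times to keep small molecules moving out.
4. Recover the liquid inside the bag, because it holds the elicitor activity. Note its volume, V2, and store single-use portions at −80°C to avoid repeated thawing.
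5. Run a leaf-free plate containing water, crude secretions and dialyzed secretions at assay strength, each with and without 2 µM H2O2. After five minutes, divide each preparation's spike-induced gain by the gain in water. This matters because the method rests on tube luminometer work and needs checking on our reader.
6. If the dialyzed ratio is far below one, return the batch to dialysis and prepare standards in it to account for residual suppression. Verify that it still activates a responsive line.
7. Give rested strips 5 µL × V2/V1 per well. This delivers 1:100 after allowing for swelling.
8. Sample treated and water wells before dosing and near one, three and five hours, since the response develops over hours.
9. Convert counts using peroxide standards, subtract baselines, and rank lines by their rise over water. Label the ranking as a response to the high-molecular-weight fraction, because dialysis can remove small elicitors.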